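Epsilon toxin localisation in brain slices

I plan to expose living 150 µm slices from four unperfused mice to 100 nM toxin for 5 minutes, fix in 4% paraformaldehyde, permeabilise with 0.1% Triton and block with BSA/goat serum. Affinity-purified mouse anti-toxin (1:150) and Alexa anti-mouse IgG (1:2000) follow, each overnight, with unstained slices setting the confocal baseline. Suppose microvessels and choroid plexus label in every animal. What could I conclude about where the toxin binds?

You could not conclude that the toxin binds either structure, because this protocol should label microvessels and choroid plexus even without toxin.

The question is whether the antibodies recognise something already in the tissue. Affinity purification makes cross-reaction by the primary less likely, but the secondary is directed against mouse IgG, and these are unperfused mice. Their plasma contains IgG at roughly milligrams per millilitre. Some will remain in vessels after slicing and washing, and it also enters the choroid plexus stroma through fenestrated capillaries. Fixation retains it, and BSA and goat serum do not mask it. The expected background therefore lies exactly where your signal is, and would recur in every animal. Unstained slices reveal only autofluorescence, so they cannot correct for it. The toxin may really bind there too, but these images cannot separate the two signals.

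Run slices without toxin through both antibodies, alongside secondary-only slices, at identical confocal settings. Vascular labelling with the secondary alone would point to endogenous IgG. To map the toxin, avoid the anti-mouse secondary by using a directly labelled primary, or a rabbit anti-toxin with a secondary cross-adsorbed against mouse IgG. Perfusing with cold artificial cerebrospinal fluid before slicing will help, although it will leave some IgG in the choroid stroma. Only staining clearly above the matched no-toxin control should count as bound toxin.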